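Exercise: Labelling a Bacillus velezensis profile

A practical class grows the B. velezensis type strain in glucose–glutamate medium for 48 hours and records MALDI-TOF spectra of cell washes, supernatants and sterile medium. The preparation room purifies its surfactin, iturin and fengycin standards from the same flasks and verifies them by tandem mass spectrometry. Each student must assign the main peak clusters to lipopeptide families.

Overlay each spectrum on those of the verified standards, and assign the clusters that match. Direct comparison is sufficient because the standards came from the flasks under examination.

More caution is needed when an expected product is inferred only from a species name or gene cluster. Some type and laboratory strains lack their signature lipopeptide, and interpreting their spectra calls for a confirmed producer grown in parallel. This culture has already yielded all three families, so its type status creates no extra work.

Complete the assignment in the usual way. Discount signals also present in sterile medium. Look for homologues spaced 14 Da apart, and group each protonated ion with its sodium and potassium adducts, 22 and 38 Da higher. Inspect both fractions, remembering that fengycins, at roughly m/z 1450–1550, are often stronger in the supernatant. Resolve doubtful matches by fragmentation and leave the rest unlabelled.

A student who misses a family in both fractions should check the sample preparation and spot it again, since the compound is known to be in the culture.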